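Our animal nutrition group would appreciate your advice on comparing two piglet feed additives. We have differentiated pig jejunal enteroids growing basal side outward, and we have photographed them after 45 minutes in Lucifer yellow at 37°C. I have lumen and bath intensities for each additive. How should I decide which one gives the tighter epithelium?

Measure retention after preloading, provided a pilot shows that your untreated enteroids accumulate dye. Human jejunal enteroids can pump Lucifer yellow inward, probably via BCRP, making sealed lumens bright. Results differ across labs, and pigs need their own check.

Load with 100 µM for about 30 minutes at 37°C. Follow the lumen-to-bath ratio for 90 minutes in calcium-containing medium, dividing by its starting value. Then apply EDTA in excess of divalent cations for 30 minutes. Compare additives by the fraction that load, stay bright and dim with EDTA. Lumens that never load remain inconclusive.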